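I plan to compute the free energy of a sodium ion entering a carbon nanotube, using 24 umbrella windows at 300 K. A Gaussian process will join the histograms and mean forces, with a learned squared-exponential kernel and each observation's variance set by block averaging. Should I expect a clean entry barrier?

Look at what your fit is forbidden to adjust. When an imposed value is wrong, the adjustable terms bend to compensate, often while matching the data nicely. Brain imaging offers a probable example: allowing too few networks seems to merge distinct signals, which resurface as spurious connections.

You have imposed the noise. Block averages measure sampling scatter, but your residuals also include whatever the kernel cannot represent. In peptide–membrane profiles, this can drive the length scale far too low. I would suspect the same at a tube mouth, where the resulting wiggles could pass for dehydration steps, though I can't say which way the barrier would move.

Let the fit learn two noise variances alongside the kernel, one shared by the histogram values and one by the forces, so that they can cover mismatch too. Allow both to go well above your block estimates, and sample them with the amplitude and length scale. If the noise rises, the length scale lengthens and the wiggles fade, use that refitted profile.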